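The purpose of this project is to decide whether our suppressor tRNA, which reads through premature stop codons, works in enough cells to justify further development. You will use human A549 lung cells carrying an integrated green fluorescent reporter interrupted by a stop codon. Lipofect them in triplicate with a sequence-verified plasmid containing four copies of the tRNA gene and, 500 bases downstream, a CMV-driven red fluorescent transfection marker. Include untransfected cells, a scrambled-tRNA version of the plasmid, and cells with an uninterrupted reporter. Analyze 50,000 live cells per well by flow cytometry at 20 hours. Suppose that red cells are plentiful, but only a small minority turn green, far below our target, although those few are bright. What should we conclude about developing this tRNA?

A few bright green cells suggest that the tRNA can be made, charged and used, provided the scrambled control stays dark. That control would expose spontaneous readthrough or reporter reversion. Failed lipofection is not the explanation either, since red cells are plentiful, and broad fluorescence in the uninterrupted line would argue against general reporter silencing.

The harder question is whether a red cell necessarily contains a useful amount of tRNA. A marker is a reasonable proxy for another protein expressed in the same way. Here, though, red comes from RNA polymerase II, while the tRNA needs polymerase III. A very strong CMV unit sits only 500 bases away, about three nucleosomes' distance. Transcription running outward from it or around the circular plasmid could disturb the complexes on the tRNA genes, and all four copies share that neighborhood. A plasmid could thus produce plenty of red and little tRNA. Neither sequence verification nor the scrambled control would reveal this.

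Dose and timing could widen the gap. A few nuclear plasmids can turn a cell red because each message is translated many times. The suppressor must instead accumulate enough to compete with release factors, and only then can green protein build up and mature. At 20 hours, roughly one A549 division, cells that received an early, large dose could be bright while the rest lag. An intrinsically weak tRNA that works only at extreme doses could look much the same, so I cannot separate a poor molecule from poor expression.

I would conclude that this result does not justify abandoning the tRNA. I am fairly confident that there is a real risk of undercounting responsive cells, though less sure of the cause. Retest with the tRNA cassette on its own plasmid, cotransfecting the marker separately, and read green against red intensity at 48 to 72 hours. Let that experiment decide development.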